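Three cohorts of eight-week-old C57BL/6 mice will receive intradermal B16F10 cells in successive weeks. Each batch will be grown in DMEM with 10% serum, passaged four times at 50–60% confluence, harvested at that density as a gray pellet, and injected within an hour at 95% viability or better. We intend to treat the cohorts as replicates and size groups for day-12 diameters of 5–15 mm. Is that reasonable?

Batches prepared in different weeks invite a question about their upbringing, since cells can stay altered by earlier conditions long after harvest. In B16F10, the trouble comes from reaching 80–100% confluence. The cells become dendritic, pellet black and form poorer tumors, probably because they differentiate, and such cultures need replacing regardless of viability.

Your cultures never approach that density, at harvest or at any earlier split. Their gray pellets are also what good tumor-forming cells give, so the lack of deep pigment is no defect. These are the conditions under which the model behaves predictably, and 5–15 mm is the spread to expect from good batches. Size the groups on that range and run the three replicates as written.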